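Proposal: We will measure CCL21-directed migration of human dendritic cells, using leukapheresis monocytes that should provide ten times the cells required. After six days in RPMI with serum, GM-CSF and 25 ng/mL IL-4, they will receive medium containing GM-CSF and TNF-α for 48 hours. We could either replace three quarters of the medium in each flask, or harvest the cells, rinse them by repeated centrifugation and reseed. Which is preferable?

Review: Most readers would worry about losing cells in the centrifuge, but your tenfold surplus makes that unimportant. The real difference is that one route dilutes the previous stage's ingredients while the other removes them. When an outgoing signal antagonizes an incoming one, dilution helps only if it takes the signal below its active range. Culture factors are often supplied in such excess that a small fraction remains effective.

Replacing three quarters of the medium leaves about 6 ng/mL of IL-4, before allowing for consumption. IL-4 happens to be a potent opponent of maturation by TNF-α alone, cutting CCR7 even at 1 ng/mL over 48 hours. Its continued presence also impairs chemotaxis and T cell stimulation. Since cells sense CCL21 through CCR7, the gentler route would probably understate the very ability you want to measure. Another medium change the next morning would come late, as suppression appears within eight hours.

Take the second route, so that IL-4 is gone before TNF-α arrives. Include the nonadherent cells in the harvest, discard the supernatant after the first spin, and follow with two or three large-volume washes in cytokine-free RPMI. Reseed in fresh RPMI with 10% serum, supplemented only with GM-CSF at 1000 U/mL and TNF-α at 20 ng/mL, and keep IL-4 out for the full 48 hours.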